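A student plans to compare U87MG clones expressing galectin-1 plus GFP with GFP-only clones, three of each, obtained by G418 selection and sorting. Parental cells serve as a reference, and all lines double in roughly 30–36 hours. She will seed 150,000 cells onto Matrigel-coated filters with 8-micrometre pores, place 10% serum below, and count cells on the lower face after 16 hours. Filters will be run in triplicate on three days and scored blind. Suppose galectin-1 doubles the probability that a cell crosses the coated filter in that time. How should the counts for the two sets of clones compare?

In a Matrigel invasion assay, cells settle on a layer of basement membrane proteins and move towards the serum below. To reach the lower face, they must penetrate the gel and squeeze through the pores. Usually only a minority manage this in 16 hours, and adherent cells such as U87MG stay attached once across. The count is therefore approximately the number seeded multiplied by the probability of crossing, with a modest contribution from cell division.

Division is worth sizing up, because a faster-growing line can look more invasive. With doubling times of 30–36 hours, cell numbers would rise roughly 1.36- to 1.45-fold in 16 hours, and probably less for cells in a low-serum upper chamber. Even if all the galectin-1 clones grew at the fast end and all the controls at the slow end, the ratio would shift by only about 6%. That cannot create or conceal a twofold difference.

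The two sets also share GFP expression, G418 selection and sorting, so any general effect of those steps applies to both. Using three clones of each makes it less likely that one unusual clone will decide the result.

The galectin-1 clones should therefore give about twice as many cells on the lower face as the GFP-only clones. For illustration, if 2% of control cells crossed, there would be roughly 3,000 per filter, against 6,000 with galectin-1, before allowing for division. The GFP-only clones should lie near the parental cells.

Individual clones and days will scatter around these averages. She should average the triplicate filters, compare the sets within each day, and treat the clone as the biological replicate, giving three per group. The expected ratio of the group means is close to 2:1.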